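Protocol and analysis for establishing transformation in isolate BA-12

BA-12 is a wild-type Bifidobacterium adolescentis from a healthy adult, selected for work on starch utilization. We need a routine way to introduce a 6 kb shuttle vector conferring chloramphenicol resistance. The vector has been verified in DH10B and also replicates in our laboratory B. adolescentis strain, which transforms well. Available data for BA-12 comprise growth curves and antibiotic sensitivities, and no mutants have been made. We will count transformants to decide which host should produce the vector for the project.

The reference source will be dam⁻ dcm⁻ E. coli, retransformed with the verified vector. We will not presume that the laboratory strain offers intermediate protection. Its methylation may not match the restriction systems of BA-12, and mismatched plasmid can transform less well than plasmid with no methylation. The size and frequency of this penalty are uncertain, so both sources will be measured in BA-12 itself.

A single culture will be grown anaerobically in MRS with cysteine and 0.2 M sucrose to OD600 0.3–0.4, chilled, washed twice in cold 10% glycerol and concentrated 75-fold. Triplicate 100 µL aliquots will spend 15 minutes on ice with 1 µg of either preparation or no DNA. They will be pulsed in 1 mm cuvettes for about 5 ms, initially at 1.5 kV. After 2.5 hours of anaerobic recovery in 0.9 mL of broth at 37°C, they will be selected on 10 µg/mL chloramphenicol for two to three days.

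We will report colonies/(µg × fraction plated). The reference source will be retained unless laboratory-strain DNA clearly exceeds it.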